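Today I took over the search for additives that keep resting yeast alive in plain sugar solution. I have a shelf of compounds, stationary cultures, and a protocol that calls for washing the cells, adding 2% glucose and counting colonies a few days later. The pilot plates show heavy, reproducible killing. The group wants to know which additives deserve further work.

Heavy killing tells me nothing about how rescuable these cells are. Death should level off around 10 mM glucose, and our 110 mM could erase a thousandfold benefit from an additive. Why that happens remains unproven.

I will therefore dilute the glucose stepwise and screen at the least that still kills fully, checking that my plates could detect fewer survivors. A parallel set gets 110 mM. At each concentration I will calculate log10(treated survival / untreated survival), and I will call nothing inactive until I have compared both values and their uncertainty.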